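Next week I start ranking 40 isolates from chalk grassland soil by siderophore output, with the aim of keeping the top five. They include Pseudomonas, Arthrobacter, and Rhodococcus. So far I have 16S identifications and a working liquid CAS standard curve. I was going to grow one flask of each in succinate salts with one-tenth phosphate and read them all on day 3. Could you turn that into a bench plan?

Allow at least two flasks per isolate, one with succinate and one with 20 mM glucose. A third with 5 mM benzoate is worthwhile if the shaker has space. Substrate can shift output severalfold or nearly abolish it, and the favorable one differs among strains. With one flask each, you could discard your best producer.

Beforehand, test a few isolates at full phosphate, about 70 mM, against your reduced recipe, logging titer, biomass, and final pH. The reduction can leave little more than a third of the yield. If full strength wins, keep it and control its interference by diluting supernatants and blanks fivefold in water, provided weak producers remain detectable.

For the main run, wash precultures three times in saline, omit added iron, and sample on days 3, 5, and 9. From stable 630 nm readings, compute (blank − sample)/blank. Convert with desferrioxamine B standards in matching diluted medium, then multiply by the dilution.

Choose your five by their highest titer anywhere, keeping near ties. Give poor growers, and liquid negatives with halos on CAS agar, another medium first.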